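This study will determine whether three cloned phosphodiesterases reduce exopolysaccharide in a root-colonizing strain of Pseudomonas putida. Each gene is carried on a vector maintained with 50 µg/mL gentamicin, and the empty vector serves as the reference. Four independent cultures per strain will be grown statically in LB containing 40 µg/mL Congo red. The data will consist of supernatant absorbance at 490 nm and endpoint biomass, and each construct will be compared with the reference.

Only runs in which all assay cultures and controls lack gentamicin will be analyzed. Continuous selection is unsuitable because gentamicin can precipitate Congo red, producing apparent binding that could conceal a real reduction. No correction from an antibiotic-containing blank will be attempted, as precipitation shrinks the soluble dye pool and may differ when cells are present.

Starter cultures will therefore be grown under selection, transferred by centrifugation into antibiotic-free LB, and diluted to OD600 0.05. At harvest, dispersed cultures will be cleared at 14,000 × g for five minutes and read against LB.

The outcome will be percent bound, 100 × [1 − (S − B)/C], where S, B, and C denote the sample, dye-free culture, and cell-free dye medium. Values will be normalized to biomass where growth differs.

Because evidence for the interference is qualitative, cell-free medium will be tested with and without each additive. The final formulation must show no red pellet or absorbance loss. Plasmid retention will be reported as selective divided by nonselective colony counts, and substantial or uneven loss will prompt a shorter repeat.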